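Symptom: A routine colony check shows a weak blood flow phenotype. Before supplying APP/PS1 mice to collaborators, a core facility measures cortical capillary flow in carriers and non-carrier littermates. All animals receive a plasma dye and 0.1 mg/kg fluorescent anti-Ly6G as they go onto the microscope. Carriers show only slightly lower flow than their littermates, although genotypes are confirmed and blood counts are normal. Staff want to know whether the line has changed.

Such readings can arise when the label loosens adherent neutrophils without depleting them. Carriers may regain flow, while littermates have few blocked capillaries to reopen, so equal dosing can hide part of the deficit. Repeat the check in antibody-naive mice and judge the line on flow recorded before labelling. Findings vary between laboratories, and low-dose evidence comes from a different amyloid line, so test this explanation too. Inject antibody or vehicle in both genotypes and remeasure the same vessels. A rise beyond vehicle that is larger in carriers implicates the label.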